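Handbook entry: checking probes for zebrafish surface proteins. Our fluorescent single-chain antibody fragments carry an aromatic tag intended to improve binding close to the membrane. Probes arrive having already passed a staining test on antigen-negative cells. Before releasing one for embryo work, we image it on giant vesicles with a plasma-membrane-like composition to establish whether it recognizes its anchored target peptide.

1. Add 0 to 5 mol% DSPE-PEG2000 to peptide-free 2:2:1 POPC:cholesterol:sphingomyelin. Aromatic tags can stick to bare cholesterol-rich bilayers and mimic recognition. PEG replaces the carbohydrate layer that probably protects cells.

2. Apply probe at its working concentration and measure equatorial rim intensity over background on at least 20 vesicles per condition. With no target present, anything above 1 is nonspecific.

3. Keep the lowest PEG content that matches the untagged fragment's background, typically near 3 mol%. This is the decisive step. Repeat it for every mixture, because sticking depends on composition.

4. Add one anchored peptide per 250 lipids in solvent before electroformation, so that it enters the bilayer.

5. Compare tagged and untagged fragments on coated target, alanine-mutant and blank vesicles. Only the target should stain.

6. Include coated POPC vesicles with target as a positive control, since cholesterol-rich membranes may restrict epitope access.

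7. Verify specificity on cells with and without antigen, because these settings derive from one Fab and may not transfer.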